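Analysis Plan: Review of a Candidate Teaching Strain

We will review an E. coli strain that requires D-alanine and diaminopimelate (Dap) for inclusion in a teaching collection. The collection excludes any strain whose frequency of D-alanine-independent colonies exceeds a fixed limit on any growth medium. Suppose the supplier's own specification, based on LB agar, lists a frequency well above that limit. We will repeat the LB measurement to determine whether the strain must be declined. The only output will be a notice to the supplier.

Choice of medium. A second agar matters when a low count is going to support a claim of containment. Some E. coli with these requirements produce around tenfold more D-alanine-independent colonies on brain-heart infusion agar with sucrose and magnesium than on LB, so a pass on LB can mislead. Here, however, we are verifying a failure, and exceeding the limit on one medium is sufficient for exclusion. The higher of two frequencies can never be below the LB frequency. We will therefore use LB alone.

Cultures and plating. We will grow independent cultures to stationary phase in LB containing 200 µg/mL D-alanine and 50 µg/mL Dap, then wash the cells to remove carried-over supplement. Each culture will be spread on LB agar containing only Dap, and dilutions will be spread on LB agar containing both compounds. Plates will be held at 37°C and counted until the totals level off.

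Confirmation. Several colonies from each culture's selective plates will be restreaked on selective and fully supplemented LB, with time allowed for slow growers. Colonies that regrow without D-alanine will count as escapees. Those that regrow only with it will be treated as residual growth, and the count will be reduced in proportion.

Calculation. For each culture, we will divide the confirmed selective count by the fully supplemented count, correcting both for dilution and plated volume. We will list every culture's frequency and compare the median with the limit, because an early mutation can inflate a single culture. A culture yielding no colonies will be assigned a 95% upper bound of three divided by the viable cells plated.

Decision. This assay can reject the strain but will not be used to approve it, so an unexpectedly low result would require a new plan. If the confirmed LB frequency exceeds the limit, we will decline the strain without pouring another medium.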